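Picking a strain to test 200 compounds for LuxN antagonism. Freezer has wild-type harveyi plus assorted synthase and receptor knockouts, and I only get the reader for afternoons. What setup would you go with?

I'd use a luxM luxPQ double knockout, ideally also lacking cqsS, so light depends on added HAI-1 acting through LuxN. A luxM luxS mutant may stay nearly dark with HAI-1 alone by afternoon, because its other receptors, lacking AI-2 and still short of CAI-1, keep repressing light. This varies between labs, so if that's your fallback, first check its HAI-1 window with and without 0.1 to 0.25 µM AI-2.

1. Run an HAI-1 titration (1 nM to 10 µM) and time course to find the EC80 and best reading time.
2. Each morning, dilute an overnight culture 1:1,000 into AB medium with that dose.
3. Test compounds in duplicate at 10 to 20 µM in 100 µL, keeping DMSO at 1% or less. Include vehicle and no-HAI-1 controls.
4. Shake at 30 °C and read light and OD600 after about six hours.

Retest hits in a constitutively bright luxO knockout to exclude general light inhibitors, then with excess HAI-1, which should overcome competitive antagonists.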